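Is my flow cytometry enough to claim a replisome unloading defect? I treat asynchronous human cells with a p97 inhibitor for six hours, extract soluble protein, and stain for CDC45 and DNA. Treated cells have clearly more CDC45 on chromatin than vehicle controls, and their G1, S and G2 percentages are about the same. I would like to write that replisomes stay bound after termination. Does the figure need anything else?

Phase percentages reflect the relative durations of the phases, so they stay the same when everything slows together. Six hours of p97 inhibition appears to do this in cultured human lines. Your cells could be nearly stationary, and stalled forks hold CDC45 too.

Test for movement in your line, at your dose. Give parallel dishes 10 µM EdU for 20–30 minutes **before** the drug, and harvest one. Wash the rest and add inhibitor or vehicle. Collect at three hours, six hours, and when a pilot shows that controls finish S phase. Stain for EdU, DNA and phospho-histone H3.

For undivided EdU-positive cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). In vehicle, this should climb from about 0.5 towards 1. Compare the treated increase with that. Also compare mitotic fractions, and measure synthesis with a final EdU pulse in separate dishes.

If treated cells keep pace and synthesise normally, excess CDC45 in G2 supports your claim. If they lag, you may be counting stalled and terminated replisomes together, so seek confirmation by depleting LRR1 or UBXN7.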